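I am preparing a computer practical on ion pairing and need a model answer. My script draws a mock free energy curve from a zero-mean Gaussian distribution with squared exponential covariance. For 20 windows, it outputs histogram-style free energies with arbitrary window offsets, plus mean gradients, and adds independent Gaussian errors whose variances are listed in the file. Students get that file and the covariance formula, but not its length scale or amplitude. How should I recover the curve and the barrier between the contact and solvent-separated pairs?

A hasty answer would join the free energy values as though they shared a zero, turning your window offsets into false steps. Remove those offsets, and an ordinary Gaussian process fit with the listed variances will do.

With real trajectories, I would infer one noise variance for histogram values and another for forces. Their residuals include kernel mismatch, numerical error and correlations, and noise fixed at sampling error can drive the learned length scale toward zero. Your curve, however, comes from the very kernel family being fitted, and its errors are independent with known variances. There is nothing further for the noise to cover.

1. Stack the values and gradients in y. Build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)], differentiating once for value-gradient entries and once in each argument for gradient-gradient entries.
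2. Set C = K + D, where the diagonal matrix D holds the variances from your file. Add tiny jitter for stability.
3. Let H indicate each value's window, with zeros for gradients. Compute P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹ to marginalize the offsets.
4. Choose broad normal priors for ln ℓ and ln w, and add their log densities to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
5. Sample those two parameters with four dispersed No-U-Turn chains, using 500 warmup steps and 1,000 draws. Check that R̂ is below 1.01 and effective sample sizes are above 200.
6. For each draw, calculate the mean BPy and covariance G − BPBᵀ. Here G is the prior covariance on your plotting grid, and B is the covariance between grid and observations.
7. Average the means, and add their covariance to the average conditional covariance. Read the barrier and its interval from sampled curves.

Finish by overlaying the generating curve, aligned to the same zero. Students can also delete half the windows and watch how the band changes.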